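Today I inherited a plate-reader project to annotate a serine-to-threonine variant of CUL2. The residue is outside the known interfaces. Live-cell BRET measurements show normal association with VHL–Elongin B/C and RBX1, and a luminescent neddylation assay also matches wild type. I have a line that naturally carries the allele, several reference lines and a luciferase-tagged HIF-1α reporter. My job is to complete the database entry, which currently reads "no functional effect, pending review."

All three signals tell me that the complex gets built. None tells me whether it catches HIF-1α. A subtle scaffold change can apparently weaken that interaction while sparing assembly, so the entry could be wrong by as much as full activity versus none. That possibility rests on very little evidence, from another cullin, and I will have to settle it experimentally.

First, I need a functional score. I will read normalized reporter abundance, S, in normoxic wells given vector, wild type or variant, with cullin and VHL expression matched. The score is (S_vector − S_variant)/(S_vector − S_wild-type), where zero is inactive and one is normal. I can use it only at a nonsaturating dose where wild type clearly reduces the signal.

Second comes the crucial missing pair. I will put the donor on VHL and the acceptor on HIF-1α, then measure BRET in all three backgrounds. A short proteasome block should equalize substrate, and I will check acceptor-to-donor levels, because surplus substrate could make weak binding look healthy. A pull-down, scored as HIF-1α per recovered VHL, can confirm any difference.

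Third, I will interpret that against the inherited data. Low recruitment with intact assembly points to faulty capture. Normal recruitment without degradation sends me to ubiquitin transfer.

Fourth, and equally crucial, I will ask whether the carrier line has any activity to lose. I will deplete CUL2 and VHL separately there and in the reference lines, verifying each depletion. This degron is primed by hydroxylation, so I will also try a prolyl hydroxylase inhibitor. If HIF-1α climbs everywhere except in the carrier, I will suspect an inactive pathway and check VHL and the degron for mutations as well.

Finally, I will measure half-life, ubiquitination and transcript levels, using a nonhydroxylatable reporter as the negative control, and try rescuing any defect with wild-type CUL2. My annotation will cover HIF-1α only.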